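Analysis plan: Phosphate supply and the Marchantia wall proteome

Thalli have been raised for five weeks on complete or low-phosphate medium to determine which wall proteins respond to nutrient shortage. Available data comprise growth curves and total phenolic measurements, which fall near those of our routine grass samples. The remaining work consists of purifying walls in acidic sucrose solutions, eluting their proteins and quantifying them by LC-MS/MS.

Standard practice would rely on DTT and a final gel filtration, but in acidified Marchantia homogenates the first does not prevent severe browning and the second does not remove it. Grass-like phenolic levels do not make these proteins safe from oxidation products.

Both treatments will instead be disrupted in buffer freshly supplied with 10 mM TCEP, which remains reducing at this acidity, 20 mM DTT and 1% polyvinylpolypyrrolidone, titrated to pH 4.6 beforehand. As the supporting evidence is qualitative, a pilot from each medium must first show only light browning and well-resolved protein bands.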